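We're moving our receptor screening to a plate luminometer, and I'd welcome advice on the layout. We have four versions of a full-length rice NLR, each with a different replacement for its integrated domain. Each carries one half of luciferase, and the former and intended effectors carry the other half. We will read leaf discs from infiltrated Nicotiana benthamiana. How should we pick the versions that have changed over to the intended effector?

Most people would rank the chimeras by their ratio of new-effector to old-effector luminescence. That could discard your best receptor. Split luciferase reports proximity to the whole fusion protein, so the former effector may give light by associating with the retained regions, without binding the replacement domain or activating anything.

1. Before the first plate, build a matching fusion with the integrated domain deleted and its flanking domains connected.
2. Read this deletion, the parent and all four chimeras against both effectors. Include a stable, verified non-binder, and balance protein levels by immunoblot.
3. Test the purified domains for binding by gel filtration.
4. Choose your winners by cell death with the helper NLR, checking that it disappears when either helper or effector is left out. A switched receptor responds to the intended effector alone.

Old-effector light that persists with the deletion, without domain binding or cell death, should not disqualify a chimera. The evidence for such association comes from co-IP of just two rice receptors, so let the deletion wells show whether yours has it.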